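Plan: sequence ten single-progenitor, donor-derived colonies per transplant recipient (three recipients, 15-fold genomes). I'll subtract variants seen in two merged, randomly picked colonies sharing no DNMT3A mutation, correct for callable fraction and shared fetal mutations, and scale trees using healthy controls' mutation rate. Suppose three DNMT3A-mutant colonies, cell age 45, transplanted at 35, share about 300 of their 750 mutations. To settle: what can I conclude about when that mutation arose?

The 300 shared mutations date the three colonies' most recent common ancestor. Allowing roughly 50 mutations by birth and 15 to 16 per year thereafter reproduces 750 at age 45 and places that ancestor at about 16. Provided all three carry the same DNMT3A variant, it lies somewhere on their shared branch, along which mutations cannot be ordered.

The reference colonies could share ancestry with the mutant clone, so that subtraction erases real somatic mutations. However, randomly chosen blood lineages usually separate early in development, sharing a few to a few dozen mutations, which the fetal correction addresses. A cell at transplantation would carry roughly 600, so about 300 would have to be missing from the trunk to move the branching point that far. The true total would then exceed 1,000, whereas 750 already fits the cell age.

Missed calls at 15-fold coverage, or extra mutations acquired during engraftment, could also distort the clock. These might shift the estimate by a few years, but the remaining 450 mutations per colony represent nearly three decades. Fitting them into ten years would require about triple the normal rate.

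The mutation therefore arose in the donor well before transplantation, by roughly the middle to late teens. This is an upper limit on age at acquisition, which could have been in childhood or even before birth. The clone had begun branching about two decades before donation, so multiple mutant cells engrafted.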